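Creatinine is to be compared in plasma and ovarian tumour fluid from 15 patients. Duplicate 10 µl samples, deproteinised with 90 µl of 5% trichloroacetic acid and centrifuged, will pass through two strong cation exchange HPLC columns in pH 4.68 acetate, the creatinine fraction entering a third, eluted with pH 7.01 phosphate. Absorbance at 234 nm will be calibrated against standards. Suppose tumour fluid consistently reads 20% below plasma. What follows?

The tumour fluid really does contain about 20% less creatinine than the same patients' plasma. If plasma held 70 µmol/l, for example, the fluid would hold about 56 µmol/l.

Many compounds absorb at 234 nm, so one might ask whether something is hiding under the creatinine peak. To create this gap, it would have to contribute a fifth of the plasma signal while being largely absent from tumour fluid, consistently across patients. An extra absorber in tumour fluid would push the other way, and one present equally in both could not create a difference.

The separation makes such an interferent very unlikely. Acid precipitation removes proteins, and neutral or anionic compounds, including urate and trichloroacetate, are poorly retained by a cation exchanger. Creatinine has a pKa near 4.8, so it is partly positively charged at pH 4.68 and almost neutral at pH 7.01. Only its fraction is transferred to the third column, where that change of charge separates it from compounds that accompanied it initially. A contaminant would have to match its retention under both conditions and also be abundant enough to absorb appreciably.

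Both sample types undergo the same tenfold dilution and calibration, and a consistent 20% gap is well beyond the few percent of scatter expected from duplicate HPLC. The result can be reported as a tumour fluid to plasma creatinine ratio of about 0.8.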